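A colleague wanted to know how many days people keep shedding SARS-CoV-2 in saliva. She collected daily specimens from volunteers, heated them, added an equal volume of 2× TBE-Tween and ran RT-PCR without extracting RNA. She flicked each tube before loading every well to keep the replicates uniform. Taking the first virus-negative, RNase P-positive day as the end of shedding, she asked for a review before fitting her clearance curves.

The curves should wait, because those endpoints may be too early. Flicking lifts sediment that appears to inhibit the reaction, and a delay of a few cycles can push a weak late specimen past the cutoff.

She should retest, leaving each heated, buffered tube upright and untouched at room temperature for five minutes or longer. She should then draw 5 µL from the upper liquid for each 15 µL of master mix, with no flicking between wells.

Her endpoint also needs changing. Some specimens lose their viral signal even after settling, with RNase P looking entirely normal. For each apparent clearance day, she should spike a separate aliquot with inactivated virus before processing. If the spike fails, or she still suspects shedding, she should extract RNA before accepting the negative.

Support for settling is limited and differs between laboratories. She can test it by running individually spiked negative salivas both ways, in replicate, and comparing detection and Ct delay, meaning observed minus expected Ct. At full efficiency, apparent fold loss is 2 raised to that delay.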